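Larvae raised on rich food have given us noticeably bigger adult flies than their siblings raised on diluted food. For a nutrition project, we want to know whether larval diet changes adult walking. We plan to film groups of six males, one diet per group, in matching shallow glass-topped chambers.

Each recording reflects both diet and the response to the lid. Hence, observed difference = diet effect + (lid effect on large flies − lid effect on small flies). Matching chambers need not cancel the bracket, because larger flies have less clearance.

Start at 3 mm rather than lowering the lid for cleaner tracking. Per-video averages largely tolerate identity swaps, as a few corrected videos can confirm. Size dependence is only inferred from sex differences, so pilot both diets at two heights, examining centre and edge separately. Unequal shifts warn that height contributes to the apparent diet effect.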